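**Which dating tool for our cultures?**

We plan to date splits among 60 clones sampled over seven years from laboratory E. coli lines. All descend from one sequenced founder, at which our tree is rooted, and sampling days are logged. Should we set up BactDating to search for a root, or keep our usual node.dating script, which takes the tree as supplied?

**Best answer**

Your script holds the root fixed while fitting dates, and a wrong fixed structure pushes its error into whatever remains adjustable. That is why node.dating can disappoint after root-to-tip regression: the regression picks the wrong origin, and branch durations have to accommodate it.

But this requires a root that could be wrong. Yours is the actual ancestor, known from how the lines were started, so there is no rooting error to absorb. Given the true root, node.dating passes diagnostics about as often as BactDating does.

Keep your script. Supply the founder-rooted tree and the sampling days, and date the splits as usual.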